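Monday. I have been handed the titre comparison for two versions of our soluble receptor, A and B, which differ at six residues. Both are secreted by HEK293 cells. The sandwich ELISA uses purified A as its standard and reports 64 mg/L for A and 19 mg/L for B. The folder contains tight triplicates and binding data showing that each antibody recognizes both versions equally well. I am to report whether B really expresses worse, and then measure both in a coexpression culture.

What I actually know is that B gives less signal. Nobody has tested how well the detector sees B once it is captured. Capture might change a distant epitope, and glycans might affect access. Errors of around fourfold are possible despite matching affinities, and a constant factor would spoil neither triplicates, linearity nor parallelism. There is too little evidence to guess our factor, so B needs its own standard before I call it a poor expresser.

1. I will purify some A and B from the same host and process, and determine their concentrations by A280 with the appropriate extinction coefficients.
2. I will run both dilution series on one plate in mock-transfected medium, fit four-parameter logistic curves and check that they are parallel.
3. At each dilution I will calculate r = concentration read from the A curve / known concentration.
4. I will read each version from its own curve. The old B result becomes 19 / r only if r holds steady across dilutions. We can keep a single standard only if r is within our tolerance of one.
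5. I will check spike recovery at five levels over three days, aiming for 80–120%.

If I cannot purify B, stained-gel densitometry will give me a comparison that involves no antibodies.

The coexpression culture also needs specificity. Lacking a specific detector, I can capture both versions, mask the unwanted one with an unlabelled antibody, wash, and add the labelled common detector. The blocker must stay on the unwanted version, leave the target quickly and compete with the detector, so this fails if no antibody tells A from B. Some detectors escape blocking, so I will screen the whole capture, antigen, blocker and detector series by biolayer interferometry. Then I will titrate the blocker until the unwanted version alone reads blank, and verify target recovery at several mixing ratios.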